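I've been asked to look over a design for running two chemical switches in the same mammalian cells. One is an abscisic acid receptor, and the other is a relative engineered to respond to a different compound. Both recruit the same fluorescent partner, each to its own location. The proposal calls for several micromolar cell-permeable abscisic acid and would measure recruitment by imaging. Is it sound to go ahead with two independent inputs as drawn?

I can't assume independence. Micromolar cell-permeable abscisic acid weakly activates the mandipropamid receptor PYR^Mandi in COS-7 cells, so one input triggering both outputs is a risk for our pair too. I'll express each receptor alone and compare vehicle, its own ligand and the other ligand at our working doses and times, then confirm with both present. For cell-permeable abscisic acid, 200 nM is a starting point, with no guarantee. If either ligand leaks, I'll first try less of it. I'll approve the design only if enough intended recruitment survives with a tolerable leak.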